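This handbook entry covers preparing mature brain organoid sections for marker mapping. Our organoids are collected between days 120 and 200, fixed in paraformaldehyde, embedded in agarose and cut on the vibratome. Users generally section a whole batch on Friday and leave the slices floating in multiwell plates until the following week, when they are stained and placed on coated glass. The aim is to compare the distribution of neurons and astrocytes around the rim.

1. Keep the Friday cutting session. A wait of several days matters when living slices must attach to glass and grow outward, and those should be plated 1–3 hours after cutting. These organoids are already fixed, so mounting requires no living adhesion and the usual schedule is suitable.
2. Store the sections in buffered saline at 4°C and seal the plate. This limits drying and microbial growth over the weekend.
3. Choose sections from comparable depths. A grazing cut contains mostly surface tissue and would distort the comparison between organoids.
4. Permeabilise, block and stain the sections while they float, so that antibodies reach both faces. Include a section without primary antibody to reveal background.
5. Wash the sections, move them onto slides with a soft brush, and add mountant and a coverslip. Handle hollow sections carefully because they fold and tear easily.
6. Image intact rims with matched settings. Record necrotic areas separately, since dead tissue can fluoresce or bind antibodies nonspecifically and inflate the marker signal.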